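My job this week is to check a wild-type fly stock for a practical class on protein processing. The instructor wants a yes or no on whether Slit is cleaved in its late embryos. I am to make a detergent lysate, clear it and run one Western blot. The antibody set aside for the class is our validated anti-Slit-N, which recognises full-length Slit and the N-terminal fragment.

Is there any reason an ordinary lysate would mislead me? The difficulty I remember with Slit concerns its C-terminal fragment, which is rarely visible in some embryo extracts although the protein has been cut. Experience varies among labs, so anyone relying on that fragment should check their own preparation, with antibodies to both ends and an eye on both 40 and 80 kDa.

But the class antibody recognises the other end. Slit-N shows readily even in extracts where Slit-C is elusive, and it is enough to establish cleavage. It would not give me the fraction cleaved, but the instructor has only asked for a yes or no. Finding Slit-C could not change that answer, so extracting the pellet or ordering a second antibody would gain me nothing.

I will make the usual cleared lysate and run it with markers and our routine positive control. If the Slit-N band is there below full-length Slit, I will tell the instructor yes.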